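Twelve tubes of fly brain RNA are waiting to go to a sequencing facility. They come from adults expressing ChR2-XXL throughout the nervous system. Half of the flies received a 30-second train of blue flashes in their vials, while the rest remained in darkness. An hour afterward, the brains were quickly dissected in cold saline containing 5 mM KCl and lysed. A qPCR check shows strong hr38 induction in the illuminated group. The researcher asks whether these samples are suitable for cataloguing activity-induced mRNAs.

**The neurons were stimulated by light in living flies. Why does that detail matter?**

The stimulus determines when to harvest. Optogenetic firing produces a large mRNA response within an hour, so the customary interval fits these samples. The 5 mM KCl is an ordinary saline ingredient, far below the 85–90 mM used as a depolarizing treatment.

**Under what conditions would the same interval have been a mistake?**

It would have been too short if dissected brains had been stimulated by soaking in high KCl. Gene induction lags in that preparation. After an hour, hr38 and sr are only slightly raised and most responding genes reflect stress, so the incubation should last about 90 minutes. These brains had no such treatment, and their strong hr38 signal agrees with a well-developed response.

**What should the researcher do with the tubes?**

She should submit them as planned and compare the illuminated group with the dark controls in the normal way. Nothing here calls for repeating the experiment with a later harvest.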